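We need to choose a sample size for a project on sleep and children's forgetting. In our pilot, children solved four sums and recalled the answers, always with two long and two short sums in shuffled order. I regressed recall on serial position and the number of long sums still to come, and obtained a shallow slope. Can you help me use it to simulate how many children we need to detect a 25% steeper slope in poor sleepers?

Re-estimate that slope before simulating. Children remember long-sum answers less well, and your fixed mix gives those answers fewer long sums afterward. This flattens the slope, so your target difference is probably too small.

Fit logit(probability correct) = child intercept + categorical position + b × own sum is long + d × subsequent long sums, adding session if repeated. Simulate groups with slopes d and 1.25 × d, retaining b and trying values across d's confidence interval. In the main project, assign each sum's length independently so that the mix varies between lists.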